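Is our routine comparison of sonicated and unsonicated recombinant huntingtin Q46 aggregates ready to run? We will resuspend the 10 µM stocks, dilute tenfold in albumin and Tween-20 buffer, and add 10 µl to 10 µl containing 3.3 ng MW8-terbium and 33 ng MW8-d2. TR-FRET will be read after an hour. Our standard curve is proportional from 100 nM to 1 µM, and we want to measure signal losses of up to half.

Sticking to plastic is the usual worry with diluted protein, but your albumin and detergent take care of that.

Any dilution into a no-wash proximity assay invites a look at the lower limit, which can be high, probably because paired antibodies are read against leftover label. Trouble arises when samples approach it. For these aggregates, MW8/MW8 TR-FRET starts near 40 nM and covers about two log units, so 10 nM would probably look blank, though washed electrochemiluminescence detects picomolar amounts.

Your two dilutions give 500 nM in the well. Even half of that is about six times the limit and within your proportional range. The antibody amounts are also right for 20 µl. Go ahead as written, reading at 665 and 615 nm.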